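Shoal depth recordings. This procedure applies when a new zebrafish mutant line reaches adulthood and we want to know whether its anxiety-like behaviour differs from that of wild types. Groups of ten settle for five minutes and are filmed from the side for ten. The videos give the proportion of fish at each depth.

1. Film every line uncovered in mid-room, because a sheltered chamber can erase severe bottom-dwelling.
2. Film fresh shoals in the same tank inside a lit black enclosure, because other mutants show surface-dwelling only there. Match water depth and brightness.
3. Score top, middle and bottom thirds per shoal to catch both patterns.
4. Compare the mutant-minus-wild-type difference between settings. Wild types may behave alike in both, so they validate neither.
5. Report a negative only if both confidence intervals exclude a meaningful effect. Evidence covers one gene family, so which lines are affected is unpredictable.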